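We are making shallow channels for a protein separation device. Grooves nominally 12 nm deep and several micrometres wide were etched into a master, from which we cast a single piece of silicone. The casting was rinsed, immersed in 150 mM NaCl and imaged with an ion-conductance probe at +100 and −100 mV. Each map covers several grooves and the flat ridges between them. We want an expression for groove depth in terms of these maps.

Most people would first subtract the floor level from the ridge level and average the two answers. Following the signal from its source shows that this is right for this sample.

The pipette carries an ionic current that drops as it nears a surface. Feedback holds that current at a setpoint, so the tip rides a distance d above the material. This standoff depends on the pipette, the bias V and the local surface charge density σ. Over a true elevation s, the instrument therefore records

z = s + d(σ, V).

Write this once for a ridge and once for a floor, then subtract. For a true depth t, the apparent depth is

h(V) = t + d(σ_ridge, V) − d(σ_floor, V).

The last two terms cause trouble when the levels differ in charge, as with a membrane patch on mica. Because d is greatest near zero charge and declines on both sides, their difference generally survives averaging over polarity. Such a sample needs a step between like surfaces, modelled standoffs or atomic force microscopy.

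Our ridges and floors, however, belong to one silicone casting and have had the same treatment. Thus σ_ridge = σ_floor, the two standoffs are equal, and

h(+100) = h(−100) = t.

The charge need not be zero or even known. The grooves are also far wider than a nanopipette tip, so the probe reaches their floors freely.

The calculation proceeds as usual:

1. Level each map by fitting a plane to the ridges.
2. Select flat ridge and floor regions, leaving out the sidewalls.
3. Subtract the mean floor level from the mean ridge level for each groove.
4. Average the values from the two polarities, which should differ only by noise.
5. Report the mean depth and its spread across grooves, with no charge correction.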